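What does a band's position tell you about its contents? Guanine-rich DNA can fold into structures built from one strand or several, and slow gel bands are readily labelled multistranded. Yet certain loop arrangements slow a single folded strand until it runs among those larger assemblies.

When molecules stay folded, unequal masses can travel equal distances.

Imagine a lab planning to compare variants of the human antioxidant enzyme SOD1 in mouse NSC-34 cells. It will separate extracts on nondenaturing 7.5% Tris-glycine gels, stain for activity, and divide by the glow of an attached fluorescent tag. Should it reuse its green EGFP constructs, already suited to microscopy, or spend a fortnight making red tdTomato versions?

Either choice trusts extra mass to part two folded relatives, although shape and charge can undo the difference. Like the lone DNA strand among assemblies, the mouse's lighter SOD1 can keep company with the tagged enzyme. It adds activity without adding glow, which should make feeble variants look better than they are.

Which tag escapes has to be learned at the bench. The evidence is qualitative, but in this system SOD1-EGFP runs too near the mouse enzyme for accurate measurement, and SOD1-tdTomato stands sufficiently clear. The lab should make the red versions, save the green for imaging and denaturing immunoblots, and verify that untransfected cells show no activity where the red fusions run.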